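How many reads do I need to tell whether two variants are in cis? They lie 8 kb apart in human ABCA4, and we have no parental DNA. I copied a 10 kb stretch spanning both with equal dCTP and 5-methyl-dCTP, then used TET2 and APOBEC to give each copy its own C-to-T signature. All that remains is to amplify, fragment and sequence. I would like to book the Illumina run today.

A quick read budget would assume that you will have full-length molecules to sequence. With ordinary dNTPs, your remaining PCR may yield few or none, and extra reads cannot recover linkage from molecules that never amplified.

Put 5-methyl-dCTP in that PCR too. Start with 100 µM each of 5-methyl-dCTP and dCTP, plus 200 µM each of dATP, dGTP and dTTP. Use a long-range enzyme that accepts the analogue and reads uracil. Your signatures survive because methylcytosine still pairs with G.

This can rescue a failed reaction, although the evidence is qualitative and the best ratio is unknown. Before booking, run it beside a standard-dNTP tube, sample between cycles 15 and 30, and take the earliest adequate 10 kb band.

Then budget at least 100-fold coverage per template and ten templates per haplotype. That makes 20 Mb the bare minimum, rising by 1 Mb for each additional template in the library. Sequence unconverted DNA as well to restore the original bases, discard molecules that switch haplotype, and call cis or trans from the two consensuses.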